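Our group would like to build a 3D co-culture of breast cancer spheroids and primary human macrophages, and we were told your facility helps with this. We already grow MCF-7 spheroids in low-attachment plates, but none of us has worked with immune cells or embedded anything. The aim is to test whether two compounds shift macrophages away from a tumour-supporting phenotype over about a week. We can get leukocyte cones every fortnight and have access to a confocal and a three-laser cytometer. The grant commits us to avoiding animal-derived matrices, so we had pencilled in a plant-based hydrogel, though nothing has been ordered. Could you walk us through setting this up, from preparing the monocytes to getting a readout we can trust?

I'd use plant nanocellulose, such as GrowDex, which needs no crosslinking and can be digested with cellulase. Request a sample and pilot one donor first, because the gel itself can shift macrophage phenotype. Choose the native grade, since phosphorylated fibrils, and to a lesser extent carboxylated ones, can induce CD206 in monocytes and might mask your compounds' effects.

- Isolate PBMCs from a cone over Ficoll, then select with CD14 beads, aiming for over 90% purity. Freeze the spares.
- Differentiate for six days in 50 ng/mL M-CSF, using human serum or xeno-free medium. Start spheroids at 2,000 cells on day three.
- Mix one spheroid with about 10,000 macrophages in 100 µL of 0.4 to 0.5% gel per low-attachment well, using wide-bore tips. Overlay with 100 µL medium containing M-CSF.
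- After 48 hours, treat for a week, gently replacing half the medium every two to three days.
- Digest, pool three or four wells, Fc-block and stain for viability, CD45, CD163, CD206, CD86 and HLA-DR.

Include vehicle, each cell type alone with and without compounds, and IL-4 and LPS/interferon-gamma reference controls. Check on plastic-grown macrophages that cellulase spares your markers.

I'd trust a shift seen in at least four donors, each compared with its own vehicle, and supported by secreted IL-10 and CXCL10 and confocal measurements of spheroid size.

If infiltration matters, choose a synthetic degradable PEG gel with RGD, or let macrophages enter the spheroids before embedding, since cells can't degrade cellulose.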